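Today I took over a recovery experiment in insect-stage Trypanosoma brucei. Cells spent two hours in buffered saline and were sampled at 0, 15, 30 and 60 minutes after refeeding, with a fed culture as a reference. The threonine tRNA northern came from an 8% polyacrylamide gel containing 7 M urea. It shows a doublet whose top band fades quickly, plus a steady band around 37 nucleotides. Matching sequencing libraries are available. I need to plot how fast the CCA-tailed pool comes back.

The telling detail is that the top band fades when food returns. If I assigned the doublet by length, I would conclude that feeding destroys intact tRNA. For this tRNA on this gel, however, the tailless molecule is the slower one, although it is three nucleotides shorter. I am most likely watching the trimmed pool disappear.

I still want the 3′ ends to settle it. I will deacylate the zero-minute RNA and perform a splinted adapter ligation that works only on a complete tail. The bottom band should shift while the top one stays. An alkali-only lane will check for charging, and leader and trailer probes will check for precursor. In the libraries, tailless reads should decline along with the top band, though bias will prevent an exact match.

With those in agreement, I will compute top / (top + bottom) at each time and subtract it from one to get the intact fraction. I will exclude the 37-nucleotide band, the expected 3′ half, which can persist for two hours after refeeding.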